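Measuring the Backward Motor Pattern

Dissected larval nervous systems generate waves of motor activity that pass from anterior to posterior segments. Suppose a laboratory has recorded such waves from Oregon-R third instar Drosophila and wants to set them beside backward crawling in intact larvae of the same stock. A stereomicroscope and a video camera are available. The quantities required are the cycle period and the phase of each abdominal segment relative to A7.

An intact larva needs continuous prompting to keep reversing. Undisturbed, it rarely exceeds two backward waves, and the effect of a prod soon fades. Constricting the thorax with a single dental floss filament, left tied during recording, extends bouts to 3–10 waves.

Slide a loose overhand loop over the head of a blotted larva. Close it anterior to the first abdominal denticle band until it makes a groove without cutting, then clip the ends. The best tension has not been established and must be found by trial. Film the ventral side on 0.8% agarose at 30 frames per second, and analyze only straight sequences of at least three waves.

The period is the reciprocal of A7's dominant frequency. Multitaper coherence with A7 at that frequency, where significant, supplies each segment's phase.

Expect about a tenth of a cycle per segment, with no detectable difference from the isolated preparation. Describe the behavior as constriction-induced. It reveals neither normal thoracic movement nor how fast or how often larvae reverse naturally.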